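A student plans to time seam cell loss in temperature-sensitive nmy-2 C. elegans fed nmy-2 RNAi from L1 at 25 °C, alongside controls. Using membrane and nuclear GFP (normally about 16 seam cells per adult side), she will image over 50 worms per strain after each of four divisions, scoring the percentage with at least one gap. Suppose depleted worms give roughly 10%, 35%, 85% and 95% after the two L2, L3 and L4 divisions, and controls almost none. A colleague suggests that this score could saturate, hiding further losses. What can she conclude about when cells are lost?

Follow one lost cell through to the score. It leaves the seam, perhaps by fusing with the hypodermis, and opens a gap. That gap counts only if it is the worm's first, so later losses in the same animal vanish from the percentage. After L3, only 15% of worms remain available to register anything, making your colleague's concern substantial.

If gaps arise independently, the mean number per scored worm is −ln(1 − p), roughly 0.1, 0.4, 1.9 and 3.0 here. The apparent slowdown from 50 percentage points in L3 to 10 in L4 becomes about 1.5 versus 1.1 new gaps. That is only illustrative, since worms differ in knockdown and 95% rests on about three unaffected animals, but substantial L4 loss fits these data.

Gaps also aren't cells. Adjacent losses can merge, neighbours can stretch to close a space, and surviving cells can fail to reconnect. The controls don't exclude those effects in depleted worms.

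She can conclude that gaps begin in L2 and that most worms have one by the end of L3. She cannot conclude that loss peaks in L3 or subsides in L4. To time it, she should count seam cells and nuclei per side in the same images, against stage-matched controls, ideally following some individuals through L3 and L4.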